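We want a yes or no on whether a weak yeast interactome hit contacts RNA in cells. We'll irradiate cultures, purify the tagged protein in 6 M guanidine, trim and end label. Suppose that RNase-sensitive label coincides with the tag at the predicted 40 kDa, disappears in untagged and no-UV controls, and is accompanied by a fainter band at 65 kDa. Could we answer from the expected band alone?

A co-purifying partner is the standard objection, but guanidine at that concentration strips away noncovalent partners.

You are also judging by a single size, and a criterion tailored to typical molecules overlooks odd ones. With weak hits, a minor form running elsewhere can carry the label, so the expected position can give a false negative.

To reverse your answer, however, that omission would have to leave you without a positive. Your 40 kDa band would already supply one. The upper band might well be another binding form, but including it could only add to a yes. Score the expected band as usual, show the controls, and report that the protein crosslinks to RNA in cells.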